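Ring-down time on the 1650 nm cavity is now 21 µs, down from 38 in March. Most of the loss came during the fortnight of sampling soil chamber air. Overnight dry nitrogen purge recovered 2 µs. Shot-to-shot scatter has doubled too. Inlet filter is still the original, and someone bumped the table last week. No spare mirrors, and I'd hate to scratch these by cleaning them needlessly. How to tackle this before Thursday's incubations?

Your mirrors are most likely contaminated by the soil air, and the bump may explain the extra scatter. The small recovery on purging suggests dust or an involatile film, so more nitrogen is unlikely to help. I'd change the filter, check the alignment, and clean only if the loss remains.

Today, fit a new PTFE membrane filter, 1 µm or finer, and replace any damp or dirty tubing. Measure under dry nitrogen, away from methane and water lines, to exclude gas absorption. Then mark the adjuster positions and walk the input alignment, followed by the cavity mirrors if adjustable. Beating in the decay residuals, or ring-down times that cluster in groups, points to higher-order modes. If you get back to the mid-30s, leave the mirrors alone. Clean exponentials that stay in the low 20s justify cleaning.

Do one mirror at a time, following the maker's instructions, so the other preserves your alignment. Wear powder-free gloves and blow off dust with filtered nitrogen first, since dragged grit is what scratches. Lay fresh lens tissue on the coating, add a drop of spectroscopic-grade methanol or isopropanol, and draw it slowly across without pressure, using a new sheet for each pass. Practise on an ordinary mirror beforehand. Refit, purge, realign and measure before touching the second. If a film persists, try high-purity acetone if the maker allows it, then alcohol again. Stop when two attempts bring no gain.

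For the incubations, add a water trap and either a Nafion dryer or enough heating to keep the lines and cavity 5 to 10 °C above the sample dew point. Log the empty-cavity ring-down daily to catch any recurrence.

If it hasn't recovered by Wednesday, run a zero and a standard for the length of one chamber closure. Provided the noise and drift are well below your smallest expected concentration change, go ahead at 21 µs. Averaging four times as many shots will offset doubled random scatter.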